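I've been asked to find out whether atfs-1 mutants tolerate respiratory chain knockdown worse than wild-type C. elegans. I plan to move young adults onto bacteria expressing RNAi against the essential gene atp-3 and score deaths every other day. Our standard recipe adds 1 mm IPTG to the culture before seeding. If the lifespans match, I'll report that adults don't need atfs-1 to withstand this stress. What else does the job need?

A quick "no difference" could write off a protective gene. On rrt-1 RNAi, gcn-2 mutants die about as early as wild type with 1 mM IPTG, yet roughly 10% sooner than wild type with 0.25 mM, probably because partial knockdown leaves room to differ. I can't tell in advance whether atfs-1 on atp-3 behaves similarly. I'll therefore induce cultures at both concentrations, run both genotypes together with identically induced empty-vector controls, and compare the genotype gaps relative to those controls. If 0.25 mM repeatedly separates the strains better, I'll use it.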